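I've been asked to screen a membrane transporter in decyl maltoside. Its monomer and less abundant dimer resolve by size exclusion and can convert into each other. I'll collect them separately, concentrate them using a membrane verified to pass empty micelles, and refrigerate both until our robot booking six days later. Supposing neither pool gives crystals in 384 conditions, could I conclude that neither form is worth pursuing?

Most people would first worry about concentrating the detergent, but this membrane lets empty micelles through.

What bothers me is the gap between preparing a defined species and testing it. Anything that goes on reacting in that gap reaches the test depleted and mixed with its products. Plant biologists meet this when root enzymes chop up an applied chitin fragment within minutes, so that the cells appear less sensitive to it than they are.

My equivalent of the applied dose is the name on each tube. After six days, both tubes might contain mixtures, and blank trays would say little about either isolated form. I could discard a workable construct. For a protein in detergent this is only a suspicion, so I'll rerun each pool after one and three days and look for the other peak.

The wait could also help me. In a soluble protein, a minor dimer can become the major species after a few days at 4 °C, yet crystallize only when freshly isolated. That evidence is slim, but it suggests a better order. I'll hold up to half my preparation cold at several mg/mL, checking daily for a plateau and stopping if it aggregates. Then I'll separate it on the robot day and screen both pools immediately, at equal mass concentration.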